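Can a courier make its deliveries and hardly ever be seen? In plants, some tagged proteins ferry RNA into organelles called peroxisomes, yet scarcely register when those organelles are purified. They may be broken down or sent out again. How much you find anywhere depends partly on how long it lingers.

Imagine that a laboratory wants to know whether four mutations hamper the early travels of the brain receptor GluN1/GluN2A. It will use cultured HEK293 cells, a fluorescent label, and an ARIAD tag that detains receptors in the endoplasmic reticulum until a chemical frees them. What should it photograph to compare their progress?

The tempting choice is the Golgi, normally the next stop, but that too is a place where a traveller needn't linger. Normal receptors could be as elusive there as the plant courier, and so look just like stranded mutants.

This receptor can in fact reach the cell surface within an hour without building up alongside the Golgi marker GM130, although its relative GluN1/GluN3A does build up. A swift crossing is one unproven explanation, and a detour is another.

Since reports conflict, the laboratory should first examine its normal receptor in both places, using the relative as a Golgi control. It should expect to compare mutants 60 minutes after release, staining only surface receptors and dividing that signal by each cell's total receptor fluorescence.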